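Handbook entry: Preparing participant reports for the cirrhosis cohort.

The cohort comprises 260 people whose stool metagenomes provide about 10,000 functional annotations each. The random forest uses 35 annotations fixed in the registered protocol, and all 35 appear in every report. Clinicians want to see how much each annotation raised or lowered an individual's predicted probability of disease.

1. Establish whether rankings remove anything. When shortlists are intersected across splits, SHAP can leave fewer survivors than Gini averaged over 20 forests, and repeated pruning can silently lose informative features. Evidence varies, so such projects should compare both on identical splits. Here the panel is fixed, so neither concern applies.
2. Calculate SHAP values as usual on the probability scale, because they apportion individual predictions.
3. Verify that baseline plus contributions equals each prediction, to catch scale errors.
4. Report all 35 as model contributions, since they do not establish causation.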